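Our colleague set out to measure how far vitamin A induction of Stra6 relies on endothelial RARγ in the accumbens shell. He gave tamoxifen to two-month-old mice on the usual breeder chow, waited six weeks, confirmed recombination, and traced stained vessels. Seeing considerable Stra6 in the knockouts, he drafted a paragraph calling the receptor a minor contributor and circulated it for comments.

That conclusion could mistake old expression for receptor independence. Chow had induced Stra6 before tamoxifen, and six weeks does not guarantee its disappearance. He should repeat with litters kept free of dietary vitamin A from embryonic day 14, deleting at four weeks, refeeding at five and collecting at six. Refeeding restores staining in Cre-negative controls and tests whether knockouts can induce it at all. Evidence for this schedule is slim, so littermates left depleted should confirm a low baseline. His existing sections address maintenance, which may have different requirements.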